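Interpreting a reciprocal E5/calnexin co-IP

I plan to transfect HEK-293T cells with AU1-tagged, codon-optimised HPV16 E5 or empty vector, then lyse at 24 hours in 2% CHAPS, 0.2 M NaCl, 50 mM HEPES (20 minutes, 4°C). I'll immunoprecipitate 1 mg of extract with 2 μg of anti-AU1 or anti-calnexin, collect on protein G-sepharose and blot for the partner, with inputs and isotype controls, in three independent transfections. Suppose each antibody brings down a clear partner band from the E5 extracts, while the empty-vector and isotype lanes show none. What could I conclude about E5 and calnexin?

The isotype lanes argue against sticking to beads or IgG, and the empty-vector lanes exclude antibody cross-reaction with an unrelated band. Recovery in both directions, in a detergent well suited to membrane complexes, is good evidence of association.

Codon optimisation raises E5 levels, which could increase the amount bound. That would matter for estimating binding during natural infection, but your experiment asks whether the proteins associate in transfected cells, where high expression doesn't make the association false. Both also normally occupy the ER membrane.

You could conclude that E5 and calnexin associate in a complex in these HEK-293T cells, either directly or through another partner.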